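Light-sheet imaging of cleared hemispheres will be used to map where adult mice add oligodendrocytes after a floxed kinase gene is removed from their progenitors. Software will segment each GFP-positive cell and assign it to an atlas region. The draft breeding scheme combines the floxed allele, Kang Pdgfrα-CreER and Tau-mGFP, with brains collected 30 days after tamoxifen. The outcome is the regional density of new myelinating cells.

We will substitute the less efficient Rivers Pdgfrα-CreERT2 driver for mapping. Kang, though specific with Rosa26-YFP, can give brain-wide Tau-mGFP labeling that leaves nothing distinct to segment, even with a single dose. Evidence is sparse, so we will first inspect sections from our cross at days 7 and 30.

Rivers marks some progenitors alongside their progeny, so only objects with internodes will count as myelinating. Since partial deletion can conceal effects, regional findings will be confirmed by counting EdU-positive, CC1-positive cells in EdU-treated Kang mice lacking Tau-mGFP.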